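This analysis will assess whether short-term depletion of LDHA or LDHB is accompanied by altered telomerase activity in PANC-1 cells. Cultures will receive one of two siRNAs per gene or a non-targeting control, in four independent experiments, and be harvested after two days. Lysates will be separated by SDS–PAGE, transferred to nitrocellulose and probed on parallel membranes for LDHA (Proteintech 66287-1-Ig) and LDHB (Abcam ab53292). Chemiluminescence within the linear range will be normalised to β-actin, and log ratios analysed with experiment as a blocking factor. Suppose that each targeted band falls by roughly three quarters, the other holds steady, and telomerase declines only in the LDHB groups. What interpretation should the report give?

The blots will be read first, to establish which protein was depleted. LDHA and LDHB are similar in sequence and size, so an antibody could in principle detect both, but the reciprocal knockdowns test this directly. If either antibody drew much of its signal from the other protein, its band would fall when that protein was depleted. Each band instead drops by roughly three quarters with its own siRNAs and holds steady with the others, so any cross-reaction is too small to affect the assignment.

Telomerase will then be compared with the non-targeting control within each experiment and reported as a fold change with a 95% confidence interval for each siRNA. Agreement between the two LDHB sequences makes an off-target effect unlikely, and comparable depletion of the two proteins makes the contrast fair.

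The report should conclude that both knockdowns were effective and selective, and that two days of LDHB depletion was accompanied by reduced telomerase activity in PANC-1 cells, whereas similar depletion of LDHA produced no detectable decline.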